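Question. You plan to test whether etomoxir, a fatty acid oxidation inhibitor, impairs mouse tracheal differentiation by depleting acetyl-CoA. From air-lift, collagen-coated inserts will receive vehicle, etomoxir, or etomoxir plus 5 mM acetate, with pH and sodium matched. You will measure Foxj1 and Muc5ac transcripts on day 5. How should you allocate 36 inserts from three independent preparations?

Model answer. Altered acidity or salt would be the usual concern, but both are matched. Allocation depends more on the fact that the rescuing agent appears only alongside the inhibitor. A treatment that itself lowers a readout can conceal whatever it repairs, however many replicates are run.

Acetate at 5 mM can block mouse airway differentiation, as can citrate, possibly through feedback on fatty acid oxidation. Low transcripts in the combination could therefore make us reject a real shortage, even if acetyl-CoA rose. Evidence is limited and laboratories differ, so this needs checking locally.

I would give each preparation twelve inserts. Two provide day 0 values, and two each receive vehicle, etomoxir, acetate alone and the combination. I would read acetate alone before measuring any metabolites. If it falls as low as etomoxir, the rescue is uninformative and needs a lower dose.

The last two receive the ATP citrate lyase inhibitor BMS-303141 or vehicle, to ask whether restricting cytosolic acetyl-CoA reduces ciliation around day 10. Such blockade can do so, but not in every laboratory. I would therefore co-stain for acetylated histones, and accept normal ciliation as a negative only with depletion confirmed.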